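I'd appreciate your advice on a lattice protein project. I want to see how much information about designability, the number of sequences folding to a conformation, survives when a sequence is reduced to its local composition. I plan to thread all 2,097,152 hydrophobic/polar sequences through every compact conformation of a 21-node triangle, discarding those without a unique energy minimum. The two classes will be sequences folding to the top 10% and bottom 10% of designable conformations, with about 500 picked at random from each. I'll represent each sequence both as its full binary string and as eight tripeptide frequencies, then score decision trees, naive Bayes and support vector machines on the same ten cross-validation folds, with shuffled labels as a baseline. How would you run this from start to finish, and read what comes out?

Overlapping tripeptide frequencies preserve composition and short patterns but discard most positional information, so comparing them with full strings addresses your question.

Enumerate conformations, remove symmetry duplicates, fix the contact energies, and count unique ground states. Rank conformations with at least one sequence, sample your classes, and encode both representations. Relatives sharing a fold could reward memorisation, so keep each conformation's sequences within one cross-validation fold. Use identical splits throughout and repeat across fresh samples.

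Shuffled labels should score about 50%. Compare each classifier's margins above that: 80% for strings and 74% for tripeptides would mean four-fifths of the predictive advantage survives. Similar scores mean local composition largely suffices, while chance-level tripeptide scores mean little usable signal remains.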